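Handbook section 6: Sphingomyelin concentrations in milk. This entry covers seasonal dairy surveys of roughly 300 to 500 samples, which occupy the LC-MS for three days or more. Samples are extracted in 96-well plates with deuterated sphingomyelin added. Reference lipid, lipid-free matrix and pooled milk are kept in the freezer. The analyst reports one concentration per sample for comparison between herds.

1. Run a full standard series in lipid-free matrix with every plate, because the area ratio can drift even against a co-eluting deuterated analogue.
2. Fit each series alone, weighted by 1/concentration, since a combined fit leaves drift uncorrected.
3. Calculate (area ratio − intercept)/slope from the series nearest in injection time. This matters most, because a slope that has since risen by a quarter inflates results by a quarter.
4. Inject pooled milk about six times per plate and plot its concentrations chronologically. Remaining trends or steps reveal incomplete correction.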